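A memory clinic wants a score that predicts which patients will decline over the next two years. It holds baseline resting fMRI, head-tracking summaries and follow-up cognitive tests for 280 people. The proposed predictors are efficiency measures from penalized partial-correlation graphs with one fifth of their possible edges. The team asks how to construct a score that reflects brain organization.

A score inherits whatever drives its features. Movement adds shared fluctuations to regional signals, so write x = a + b·g + e, with g the global signal. Least squares gives e = x − a − b·g. Build graphical lasso features from e, then train. Appending g instead leaves their motion dependence untouched, possibly because its edges are penalized. That dependence spans roughly 5–25% density, subsiding only beyond it, so your score could learn restlessness. Evidence in patients is thin: check held-out scores against displacement with and without regression, which can also distort real differences.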